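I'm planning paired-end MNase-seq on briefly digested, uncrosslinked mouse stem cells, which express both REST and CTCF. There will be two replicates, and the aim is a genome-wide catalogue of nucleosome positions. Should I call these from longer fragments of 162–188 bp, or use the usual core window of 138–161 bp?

Either choice lets one measurement stand for identity, which misleads when something else contributes substantially at the same position. Free plasmid, for example, can migrate with lipid nanoparticles in electrophoresis and make encapsulation look complete.

In chromatin, bound REST and CTCF sites can give fragments of about 122–137 bp, with a tail into the core range, so factor may be scored as nucleosome. Findings differ among labs. Someone profiling those motifs should check their own fragment lengths, use the longer window for the flanks, and examine the central particle by ChIP.

Your catalogue, however, covers the whole genome, where those sites supply a tiny share of the fragments. Discarding the canonical 147 bp class would sacrifice good reads everywhere for the sake of a local ambiguity. Use 138–161 bp in both replicates, and call positions from the fragment midpoints as usual.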